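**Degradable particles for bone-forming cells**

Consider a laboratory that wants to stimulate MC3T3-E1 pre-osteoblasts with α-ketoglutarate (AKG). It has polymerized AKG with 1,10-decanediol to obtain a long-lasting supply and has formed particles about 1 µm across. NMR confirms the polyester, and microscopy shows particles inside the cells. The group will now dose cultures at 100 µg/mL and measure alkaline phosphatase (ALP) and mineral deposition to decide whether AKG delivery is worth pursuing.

A quick reading of this experiment would probably blame AKG for harm that depends on its partner monomer. Hydrolysis liberates one diol for every AKG, and the diol can reverse the outcome. Decanediol particles suppress ALP and heighten cytokine expression in stimulated macrophages. Particles made with 1,8-octanediol promote differentiation and leave those cytokines largely unchanged. The diol should therefore be selected for how well the target cells tolerate it, ahead of how slowly it hydrolyzes.

To prepare the better candidate, melt equal masses of AKG and octanediol, which are equimolar, and stir under vacuum at 120 °C for 36 hours without catalyst. Expect roughly 11–12 kDa. Precipitate from dichloromethane into methanol. For greater activity, include 6 kDa polyethylene glycol (PEG) in the melt at the same mass as AKG, and precipitate from methanol into water instead. Use the proton NMR peak near 3.65 ppm to check for about 13% PEG by weight, since too much makes the polymer water-soluble.

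Next, emulsify 50 mg of polymer in 1 mL of dichloromethane into 10 mL of 2% polyvinyl alcohol. Homogenization yields particles near 1 µm, while two minutes of probe sonication yields more potent ones about tenfold smaller. Titrate each in 24-well plates, around 60 µg per well for large particles and 20–30 µg for small ones.

Finally, test both free diol and finished particles. The maximum diol concentration in mM is the dose in µg/mL divided by 256 for octanediol or 284 for decanediol. The planned dose gives only 0.35 mM decanediol, below the roughly 1 mM that slows proliferation, but engulfment may concentrate it inside cells. Accept a formulation only if ALP and mineralization exceed untreated, diol-only and size-matched PLGA controls, and examine macrophages with and without lipopolysaccharide.

This guidance rests on limited culture evidence for two diols. Faster release from smaller or more hydrophilic particles is inferred and should be measured.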